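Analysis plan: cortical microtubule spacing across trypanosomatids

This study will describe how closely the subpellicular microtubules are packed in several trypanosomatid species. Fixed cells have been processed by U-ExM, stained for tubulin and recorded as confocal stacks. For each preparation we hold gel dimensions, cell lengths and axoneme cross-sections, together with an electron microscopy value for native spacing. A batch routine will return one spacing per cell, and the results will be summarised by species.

Detection windows will be fixed only after the period has been measured for each species and protocol. Scaling the native value is insufficient because structures need not expand together. For instance, the *T. brucei* corset reaches roughly 300 nm, apparently sixfold, although gel, length and axoneme checks point to about 4.7-fold and hence 235 nm. Evidence for transferring that ratio is thin, so it will not serve as a correction factor.

For each preparation, we will average the corset planes in about ten level regions next to the coverslip. Their Fourier spectra will be searched at right angles to the microtubules, over 0.8–2 times the product of native spacing and gel factor. We will extend the search if a peak touches either boundary. Band limits will be converted to periods as 1/frequency. To qualify, a band must regenerate the visible striping, and its complement must show little.

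Each batch window will be centred on the resulting mean and span the regional variation. Tables will list expanded period, gel factor and apparent local factor, defined as period divided by native centre-to-centre spacing.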